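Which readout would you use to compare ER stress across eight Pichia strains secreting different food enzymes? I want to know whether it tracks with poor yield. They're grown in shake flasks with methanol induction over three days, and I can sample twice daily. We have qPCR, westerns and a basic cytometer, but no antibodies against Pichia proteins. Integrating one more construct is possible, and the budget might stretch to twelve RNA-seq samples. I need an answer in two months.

I'd use RT-qPCR for KAR2, PDI1 and ERO1, which needs no antibodies or strain building. Skip HAC1 splicing as the main readout, because Pichia splices much of it even without stress.

1. Spend two weeks validating primers and two references, such as ACT1 and TAF10, checking their stability on methanol. Use 5 mM DTT for an hour as a positive control.
2. Grow all eight strains and an empty-vector parent in three independent runs. Freeze pellets and supernatants before induction and at about 6, 24, 48 and 72 hours, always before feeding methanol.
3. Extract the 24 and 48 hour samples first. Measure each transgene's mRNA too, using shared leader or terminator primers if possible.
4. Compare induction with secreted protein per biomass, using gels with standards, since activities aren't comparable between enzymes.

Low yield with high UPR suggests a folding bottleneck. Low yield with little UPR points to low expression or, if the transcript is plentiful, possibly proteolysis. With eight different proteins, any correlation will only be suggestive.

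Keep RNA-seq for an unclear result, comparing the parent, one good and two poor producers in triplicate, and submit by week four. A KAR2 promoter GFP reporter only pays off if you'll later screen many more clones.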